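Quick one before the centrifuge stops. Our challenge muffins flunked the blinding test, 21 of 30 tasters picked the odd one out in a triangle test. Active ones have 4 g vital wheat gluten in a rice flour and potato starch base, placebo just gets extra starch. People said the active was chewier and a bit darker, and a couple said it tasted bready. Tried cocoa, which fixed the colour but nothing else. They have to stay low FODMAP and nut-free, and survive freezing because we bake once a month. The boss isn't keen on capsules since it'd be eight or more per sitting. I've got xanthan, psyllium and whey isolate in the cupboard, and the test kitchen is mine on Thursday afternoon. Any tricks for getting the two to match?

My best bet is to stop the gluten forming a network in the active, then close the remaining gap from the placebo side. Chewiness is probably your main giveaway, so keep the cocoa in both and try these on Thursday, treating the amounts as starting points per muffin.

- Rub the gluten into the recipe's oil or melted butter, fold it in last and barely mix. Fat and minimal mixing both limit gluten development. Keep the fat equal in both versions.

- Replace 2 to 3 g of the placebo's extra starch with whey isolate for firmness and browning. More can turn it dry, and check that yours is very low in lactose.

- Put about 0.2 g xanthan in both, and try 0.4 g in the placebo for extra chew. Keep psyllium in reserve, since it can affect bowel symptoms and would need to be equal in both.

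- Give the active about 5 mL more water, adjusting until the batters drop alike, because gluten soaks it up.

- Cover the bready note with vanilla plus cinnamon or orange zest in both. A spoonful of polenta in each adds a distracting texture, provided it's certified gluten-free.

I'd bake one improved active against three placebos: whey, extra xanthan, and both. Match the baked weights, use dark cases, and freeze and thaw them before choosing, because starchy crumb stales quickly and a fresh match may not survive. Twenty to thirty seconds in the microwave after thawing helps soften both.

If the chew still shows, spread the dose over two muffins, or move to a dense brownie, where fat and sugar suppress the network. Avoid hydrolysed gluten, since that changes the challenge itself.

Retest the best pair with fresh tasters, and agree the pass mark beforehand. Chance is 10 out of 30 and 15 shows a detectable difference, but a formal claim of similarity will usually need a larger panel.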